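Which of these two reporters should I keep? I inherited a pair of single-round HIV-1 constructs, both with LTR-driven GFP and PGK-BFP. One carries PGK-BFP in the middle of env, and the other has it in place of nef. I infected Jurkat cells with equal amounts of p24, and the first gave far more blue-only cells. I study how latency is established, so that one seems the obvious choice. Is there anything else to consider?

I would keep the second. A cassette in the middle of env sits between the tat/rev coding exons and can starve the provirus of Tat and Rev, producing silence that has little to do with the cell. Placement after the second exons is worth the loss of Nef.

Equal p24 also doesn't guarantee equal infection, and apparent latency falls as infection rises. Titrate both stocks and plot the active fraction (GFP+BFP+ cells divided by all BFP+ cells) against total infection. Compare the overlapping range by Deming regression, which allows for error on both axes.

Not every lab sees the placement effect, so test your pair. Transfect each beside its unmodified parent and quantify spliced tat/rev relative to gag by RT-qPCR, followed by each transcript individually. In infected cells, try PMA/ionomycin, and add Tat and Rev separately in trans. Tat should boost the active fraction, whereas Rev mostly helps output after stimulation. Scarce tat/rev RNA with poor induction points to a faulty construct, even if adding a histone deacetylase inhibitor to the stimulus wakes it up.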